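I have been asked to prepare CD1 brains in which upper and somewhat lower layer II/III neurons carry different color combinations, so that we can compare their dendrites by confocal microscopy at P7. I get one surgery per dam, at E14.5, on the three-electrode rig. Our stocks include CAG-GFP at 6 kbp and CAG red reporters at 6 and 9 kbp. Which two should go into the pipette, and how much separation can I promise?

My reflex would be to take the two 6 kbp plasmids, but matched sizes put both colors largely into the same cells. That is the right default for co-expression. Here I want staggered labeling, so I need a mismatch. The larger plasmid labels later-born, superficial neurons, and the smaller labels those plus deeper ones, even though both use CAG.

I can expect green-only cells to average roughly 30–40 μm below the double-labeled ones. The overlap is heavy, so I should promise shifted populations and measure each traced cell's depth.

For equal molarity, mass has to scale with length. I want each plasmid near 2 μg/μL and no more than 4 μg/μL altogether, so I split that total 6:9. I will keep the stocks on ice and run them uncut on a gel. After filling the lateral ventricle, I will put the negatives laterally and the positive over the target, then apply six 50 ms, 35 V pulses, 1 s apart. Comparisons will be within each brain.

I am loading 6 kbp GFP at 1.6 μg/μL with the 9 kbp red reporter at 2.4 μg/μL.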